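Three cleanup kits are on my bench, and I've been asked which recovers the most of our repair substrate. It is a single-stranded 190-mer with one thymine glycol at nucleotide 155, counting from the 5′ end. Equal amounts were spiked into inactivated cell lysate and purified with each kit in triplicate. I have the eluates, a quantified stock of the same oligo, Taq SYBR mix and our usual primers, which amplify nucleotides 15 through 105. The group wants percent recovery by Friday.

Does the thymine glycol call for a special primer here? It would if I were separating repaired from unrepaired molecules by copying across the site. Taq leaks through that lesion, and I would then end a primer one base beyond it to improve discrimination. But this amplicon covers 15 through 105. The primer that binds the original strand sits at the 105 end and extends toward nucleotide 1, away from 155. Neither primer nor polymerase meets the damage, so an ordinary standard curve will do.

1. I'll record the amount spiked in and the volume of every eluate, since the kits may elute differently.

2. I'll prepare at least five tenfold dilutions of the quantified stock in low-binding tubes, and dilute the eluates to fall within that range.

3. I'll run standards and samples in triplicate with our existing primers, mix and cycling program. Water blanks and an extract of unspiked lysate will reveal contamination or unrelated products.

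4. I'll check for a single melting peak and fit Ct = m × log10(copies) + c. Efficiency is 10^(−1/m) − 1, and I want roughly 90 to 110%.

5. I'll also run each eluate at a further tenfold dilution. Its Ct should rise by about 3.3 cycles. A much smaller rise suggests inhibitors carried over from the kit, in which case I'll dilute until the estimates agree.

6. I'll calculate copies per reaction as 10^((Ct − c)/m). Multiplying by the dilution factor, and by eluate volume divided by the template volume per reaction, gives total copies recovered.

7. I'll divide that total by the copies spiked in and multiply by 100, then report each kit's mean and spread across its three purifications.

Those percentages count recovered molecules carrying the amplified stretch, whatever the state of nucleotide 155. I can recommend the kit with the highest consistent recovery without ordering anything new.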